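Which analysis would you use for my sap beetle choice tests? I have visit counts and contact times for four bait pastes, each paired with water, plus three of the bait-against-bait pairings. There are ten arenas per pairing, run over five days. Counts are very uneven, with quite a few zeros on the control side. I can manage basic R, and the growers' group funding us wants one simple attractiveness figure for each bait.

I'd use a negative binomial mixed model on visit counts, which handles uneven counts and usually the zeros too. Enter two rows per arena, one for each side, with unique arena IDs and water as the reference treatment. With the glmmTMB package, fit:

`m <- glmmTMB(visits ~ treatment + factor(day) + (1|arena), family = nbinom2, data = d)`

This combines all seven pairings while keeping each arena's sides paired. Then use the emmeans package:

`confint(contrast(emmeans(m, "treatment", type = "response"), "trt.vs.ctrl"))`

Give the growers each bait's visit ratio with its 95% interval, worded like "about four times as many visits as water". This may overstate attraction to the ingredients if beetles visit any lasting, moist blob. That's uncertain for sap beetles, so next time run each bait against plain agar, and agar against water. Compare baits using `pairs(emmeans(m, "treatment"))` before naming a winner.

- Check the fit with DHARMa, adding zero inflation only if zeros exceed what the model predicts. Don't add one to the counts.
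- Compare predicted ratios with the observed bait-against-bait results, since visits can depend on what is opposite. If they clearly disagree, fit each pairing separately, base the figures on the water pairings and report the direct contests alongside.
- If water gets almost no visits, the ratios will be unstable, so express each bait relative to the growers' usual one.

Keep contact time as a secondary result, since it measures how well a bait holds beetles. Analyse log time per visit, for visited sides only, with the same predictors and a Gaussian model.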